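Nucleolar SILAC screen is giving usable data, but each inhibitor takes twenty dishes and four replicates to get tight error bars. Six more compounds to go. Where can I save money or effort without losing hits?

Your biggest saving is to share controls using triple SILAC.

1. Run two inhibitors against one vehicle, rotating labels. Six compounds at four replicates then need 12 preparations instead of 24, and a quarter fewer dishes.
2. Try one preparation at half scale, mixing cells before isolation. The MS needs only micrograms, so nucleolar recovery sets the limit.
3. Reanalyze your existing data with three replicates using limma. If nearly all hits survive whichever replicate you omit, drop the fourth. Keep it if small changes matter.
4. Confirm dose and timing by nucleophosmin staining before committing labeled cells.

If instrument time dominates the cost, consider TMT, accepting ratio compression and more variation from separate isolations.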